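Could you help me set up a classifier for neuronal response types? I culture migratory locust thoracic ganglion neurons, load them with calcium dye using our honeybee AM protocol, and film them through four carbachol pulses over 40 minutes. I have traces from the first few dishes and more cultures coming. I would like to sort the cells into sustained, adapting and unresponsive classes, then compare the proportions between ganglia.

These traces arise when esterases free dye inside a cell, and they track cytosolic calcium only while it stays in the cytosol. Cultured locust neurons quickly sequester and export several AM indicators, which could create both your "unresponsive" and "adapting" classes. Detrending cannot repair that.

Before classifying, load new dishes with 8 µM Cal-520 AM for 90 minutes at 30 °C, alongside your current dye. Both need verifying in thoracic cultures. Challenge separate dishes with the ionophore calcimycin (5 µM) at the start or at 40 minutes. Classify only recordings made with loading that responds strongly at both times.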